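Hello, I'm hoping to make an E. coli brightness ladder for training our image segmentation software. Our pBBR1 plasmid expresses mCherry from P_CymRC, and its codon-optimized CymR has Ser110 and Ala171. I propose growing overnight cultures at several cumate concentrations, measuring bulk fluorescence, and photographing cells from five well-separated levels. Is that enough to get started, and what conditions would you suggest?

Yes, go ahead with the plasmid you have. Cumate ladders on this backbone get crowded, with a brighter bottom rung, when the repressor carries the evolved S110G and A171V substitutions. Yours has the original residue at both sites. Paired with your promoter and codon-optimized gene, it gives the low background and broad response you need, so no rebuilding or comparison is called for.

Prepare triplicate cultures in selective LB containing 0.5% NaCl. Add cumate from ethanol stocks to 2.5, 5, 10, 20, 40, 80 and 200 µM, and include a set with ethanol only. Keep the added volume identical throughout.

After 24 hours at 37°C, measure red fluorescence and optical density alongside wells of sterile medium. Rank the cultures by (fluorescence − blank fluorescence)/(OD600 − blank OD600), which corrects for differences in growth.

Select five conditions whose values are clearly separated. Set the microscope exposure on the brightest so that no pixels saturate, then photograph all five with that same exposure and label each image with its cumate dose.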